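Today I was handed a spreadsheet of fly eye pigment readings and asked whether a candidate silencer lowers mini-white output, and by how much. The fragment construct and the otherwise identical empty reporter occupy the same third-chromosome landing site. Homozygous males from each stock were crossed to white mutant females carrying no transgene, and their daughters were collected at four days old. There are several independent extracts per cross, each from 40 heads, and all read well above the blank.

I should divide the empty reporter's mean pigment by the fragment line's mean pigment and report that as fold repression. I will subtract the blank first and use the independent extracts to put an interval on the ratio. A value clearly above 1 means repression, while one clearly below 1 means activation.

Would anything call for a further correction? Trouble arises when one compares heterozygotes with homozygotes, because mini-white alone can far more than double at some sites. A doubling can then hide pairing-sensitive silencing, and the test line's heterozygote/homozygote ratio has to be divided by the empty reporter's.

Here, though, the mothers carried no transgene. Every daughter has a single copy from her father, with no partner on the homolog, so no assumption about two copies enters my calculation. Site, sex and age match as well, and the ordinary ratio answers the question.

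I will go ahead and send both means, the ratio and its interval, described as the fragment's effect on one reporter copy in adult eyes at this site.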